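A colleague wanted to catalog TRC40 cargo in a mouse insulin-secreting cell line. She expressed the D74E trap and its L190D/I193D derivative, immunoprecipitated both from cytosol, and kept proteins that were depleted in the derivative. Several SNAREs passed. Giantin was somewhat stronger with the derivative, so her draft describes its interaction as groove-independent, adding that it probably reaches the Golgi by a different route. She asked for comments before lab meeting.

The giantin conclusion is premature. L190D/I193D shifts groove selectivity and can enrich golgins bearing a central transmembrane histidine, as human giantin does. An alternative route explains nothing here, since Sec61β has one and still loses binding.

She should inspect the transmembrane residues of giantin and every other rejected hit, then blot pull-downs that include D74E/L190K/I193K, comparing client-to-bait ratios with D74E. If lysines reduce binding, charge-sensitive groove recognition is likely. If both mutants retain it, another mode becomes plausible. The histidine pattern comes from human cells, so this also checks it in mouse.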